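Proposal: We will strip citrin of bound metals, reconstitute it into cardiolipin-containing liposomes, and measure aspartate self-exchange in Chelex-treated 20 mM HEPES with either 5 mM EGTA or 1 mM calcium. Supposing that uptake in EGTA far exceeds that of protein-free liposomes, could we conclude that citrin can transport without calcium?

Review: One condition omits an ingredient entirely, which removes its general effects along with its specific ones and can exaggerate its importance. In low-salt buffer, anionic liposomes deprived of divalent cations can lose transport, apparently through destabilisation, so calcium looks like a regulator.

That may happen here, but it would lower uptake in EGTA. It misleads when a weak signal is taken to show a calcium requirement, whereas your conclusion would rest on a strong one.

Yes, the inference would hold. Balancing the conditions with magnesium matters for claims of regulation, and you are making none. Run the assay as written, subtract the protein-free background, and report that transport does not require calcium.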